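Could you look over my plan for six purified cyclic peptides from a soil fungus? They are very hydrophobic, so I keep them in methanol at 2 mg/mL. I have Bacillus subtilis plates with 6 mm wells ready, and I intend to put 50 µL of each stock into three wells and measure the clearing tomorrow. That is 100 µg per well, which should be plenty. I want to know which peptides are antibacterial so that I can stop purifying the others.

A zone forms where enough peptide diffuses outward to stop growth. Limited solubility should merely cap its size, yet a hydrophobic peptide's zone can peak and then vanish at ten times the dose. Your single loading could therefore discard an antibiotic.

Test 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL, alongside methanol alone. Add twofold steps around the best dose, extending to both ends of the active range. Evidence for this effect is thin, so check any blank high dose beside an active dilution from the same stock.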